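Can the rest of a sample decide how much of the target I see? I have been reading about vaccine potency assays, in which the preservative thimerosal follows the sample onto an antibody test plate and lowers the signal, possibly by damaging the reagents. Because that assay reads backwards, potency can be overstated unless the reference contains preservative too.

My other reading concerned seawater surfactants, collected on two cartridges and measured with dyes. Combining the extracts promises more signal, yet negatively charged surfactants then mask positively charged ones, probably by pairing with them. In both cases, something arriving with the target disturbs its detection.

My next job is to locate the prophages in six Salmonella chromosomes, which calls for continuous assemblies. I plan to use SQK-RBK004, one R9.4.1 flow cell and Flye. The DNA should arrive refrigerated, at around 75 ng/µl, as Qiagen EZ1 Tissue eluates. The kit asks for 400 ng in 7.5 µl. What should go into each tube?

I too would be feeding a mixture to a reaction that may respond to more than the target. Elution buffer is my thimerosal, the transposase step is my test plate, and pipetting 5.3 µl to reach 400 ng is my version of pooling. Here interference would mean fewer reads, so gaps could leave prophages unplaced. A matched reference would recover none of those reads, so I need to reduce the exposure itself.

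The reported ceiling for EZ1 eluate is 2 µl per reaction, beyond which library preparation is inhibited. Azide may be responsible, but the evidence is thin. I will combine 2 µl with 5.5 µl of nuclease-free water and skip cleanup. That supplies 150 ng, and about 125 ng can suffice for a closed chromosome. Before assigning prophage positions, I will check each barcode for closure and about 50× coverage.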